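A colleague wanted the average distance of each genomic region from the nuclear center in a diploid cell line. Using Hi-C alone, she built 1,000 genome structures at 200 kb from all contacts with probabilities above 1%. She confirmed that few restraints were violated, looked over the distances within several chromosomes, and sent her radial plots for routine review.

The plots need rebuilding with a final interchromosomal cutoff near 0.002. Most contacts between chromosomes fall below 1%, and their combined pull determines where chromosomes settle. Leaving them out distorts radial profiles and weakens the separation of A and B compartments. A small concession, such as 0.008, still omits too many. A contact expected in only two or three structures belongs in the model.

Neither of her checks could reveal this. Violations concern only the restraints she supplied, and a chromosome can be plausibly folded while sitting in the wrong place.

She should set the intrachromosomal cutoff separately and introduce the missing contacts from most to least probable, alternating contact assignment and coordinate optimization to convergence at each level. She should then compare profiles and compartment segregation across the last levels and across independent runs. Larger changes between levels than between runs mean the cutoff still influences her answer. Because support for 0.002 comes from simulations without ligation noise, she also needs a comparison with unfitted data, such as lamin DamID.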